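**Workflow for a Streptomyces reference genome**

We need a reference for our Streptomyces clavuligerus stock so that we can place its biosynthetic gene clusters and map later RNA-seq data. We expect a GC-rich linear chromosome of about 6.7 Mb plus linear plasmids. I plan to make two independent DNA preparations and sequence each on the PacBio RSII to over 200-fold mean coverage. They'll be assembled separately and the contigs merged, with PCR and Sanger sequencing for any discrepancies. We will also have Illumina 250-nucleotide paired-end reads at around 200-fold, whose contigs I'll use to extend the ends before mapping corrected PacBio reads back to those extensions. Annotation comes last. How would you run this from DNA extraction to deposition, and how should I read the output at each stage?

Your plan should give a reliable reference, run in this order.

1. Extract gently from young mycelium with lysozyme and proteinase K, aiming for fragments above 30 kb. Keep some DNA without size selection for small plasmids.
2. Assemble each preparation with HGAP or Canu. Expect a chromosome near 6.7 Mb at about 72% GC, plus plasmids, possibly including one near 1.8 Mb.
3. Align the assemblies, resolve discrepancies by PCR and Sanger sequencing, and merge.
4. Extend the ends, accepting extensions supported by uniquely anchored PacBio reads. Doubled terminal coverage suggests collapsed inverted repeats.
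5. Polish with PacBio and then Illumina reads, looking for even coverage and few remaining variants.
6. Annotate with PGAP and antiSMASH, expecting the adjacent cephamycin and clavulanic acid clusters, and deposit the assembly and reads in GenBank and SRA.

False joins are unlikely to survive this process. Long reads at 200-fold span most repeats many times, chance misjoins would differ between the independent assemblies, and Illumina polishing corrects the small insertions and deletions that would disrupt genes.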